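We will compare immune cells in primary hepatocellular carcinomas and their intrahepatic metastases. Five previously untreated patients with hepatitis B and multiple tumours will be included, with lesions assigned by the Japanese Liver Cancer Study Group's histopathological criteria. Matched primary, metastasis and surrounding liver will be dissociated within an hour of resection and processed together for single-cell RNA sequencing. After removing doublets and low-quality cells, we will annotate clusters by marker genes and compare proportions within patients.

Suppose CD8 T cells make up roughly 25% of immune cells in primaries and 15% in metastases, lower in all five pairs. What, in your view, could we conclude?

I start with what differs within each pair besides being primary or metastatic. The patient, hepatitis B background, lack of treatment and processing batch are all shared. Dissociation loses some immune populations more than others, but both lesions are liver tumours handled alike, so much of that bias should cancel.

Could some supposed metastases be independent cancers? That does happen in hepatitis B, and histology is an imperfect guide to ancestry. Still, these criteria are meant to make exactly that distinction, and an occasional mistake would tend to blur a real metastasis-associated difference. To manufacture this pattern, most pairs would have to be misassigned, and the independent tumours would also have to be consistently poorer in CD8 cells. That seems unlikely, and removing one or two pairs would leave the direction unchanged. Shared copy-number patterns inferred from the malignant cells could support the assignments without more tissue.

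I also wonder about the denominator, because a share can fall when other cells increase. With CD8 numbers unchanged, going from 25% to 15% requires the other immune cells to rise from three to about 5.7 per CD8 cell, nearly doubling. Macrophage accumulation could contribute to that. It would still be a real change in composition, which is what the study compares, but a claim about fewer CD8 cells per area of tumour would need counts in tissue sections.

I would conclude that, in these five patients, intrahepatic metastases have a consistently smaller CD8 T-cell share of their immune cells than matched primaries, by about ten percentage points, or 40% in relative terms. That is a credible finding in a small hepatitis B cohort and fits a less favourable environment for CD8 responses, although it does not by itself show impaired function or that the shift caused the spread.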